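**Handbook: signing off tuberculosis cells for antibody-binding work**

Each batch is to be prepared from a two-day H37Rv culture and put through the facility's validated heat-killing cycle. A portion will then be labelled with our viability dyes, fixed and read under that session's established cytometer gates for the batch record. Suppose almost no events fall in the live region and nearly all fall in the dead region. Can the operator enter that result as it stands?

A hasty verdict of "too few live cells for a two-day culture" would reject a correct measurement. That objection belongs to young, untreated H37Rv, which reads about 90–95% calcein-only when stained with calcein violet-AM and Sytox green ahead of fixation. A much lower figure from such cells calls for troubleshooting. These batches are killed before they meet the dyes, so almost none should read live, however readily living cells take up or retain stain.

1. Apply the session's gates unchanged, because a batch is scored by the same boundaries as any other sample.
2. Read the empty live region at face value. Heat inactivates the esterases that turn calcein-AM into its fluorescent product.
3. Count the events in the dead region as dead cells. Heating damages their membranes, which lets Sytox in.
4. Enter the measured percentages and sign off the record, since this is the expected profile of a heat-killed preparation.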